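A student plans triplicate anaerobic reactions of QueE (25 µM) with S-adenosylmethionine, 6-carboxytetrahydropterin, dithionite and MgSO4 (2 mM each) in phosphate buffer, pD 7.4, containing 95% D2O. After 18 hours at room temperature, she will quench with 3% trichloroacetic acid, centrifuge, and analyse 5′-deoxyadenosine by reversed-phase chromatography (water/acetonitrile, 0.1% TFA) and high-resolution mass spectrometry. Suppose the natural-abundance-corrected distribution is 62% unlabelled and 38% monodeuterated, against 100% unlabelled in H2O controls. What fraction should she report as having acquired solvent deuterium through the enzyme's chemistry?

An intact mass shows that deuterium is present without locating it, and the H2O control cannot reveal spontaneous exchange, so other routes to the extra mass need sizing up.

Deuterium on the hydroxyl and amino groups washes out rapidly during chromatography in ordinary water. Carbon-bound deuterium would survive, and adenine C8 does exchange spontaneously with D2O, whether in S-adenosylmethionine or in 5′-deoxyadenosine. However, substantial exchange within hours requires heating. Near neutrality at room temperature, the half-life is roughly months, giving around 1% labelling in 18 hours, and C2 is far slower. Producing 38% would require a half-life of about one day. The brief acid quench adds little opportunity for exchange.

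The solvent is also only 95% deuterated, so a few incorporation events deliver protium. Dividing by 0.95 gives 40%, but that estimates solvent-derived hydrogen assuming no isotope discrimination, whereas the question concerns deuterium actually acquired.

She should report that about 38% of the 5′-deoxyadenosine acquired one solvent-derived deuterium through QueE chemistry in 95% D2O. Spontaneous adenine exchange is too slow to alter that figure materially.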